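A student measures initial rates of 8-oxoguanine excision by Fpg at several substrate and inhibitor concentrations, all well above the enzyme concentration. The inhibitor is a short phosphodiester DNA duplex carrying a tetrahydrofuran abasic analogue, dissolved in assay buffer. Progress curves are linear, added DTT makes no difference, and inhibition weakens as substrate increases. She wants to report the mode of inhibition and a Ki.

Question 1. When can inhibition that persists in DTT still reflect oxidation of Fpg's zinc finger?

Answer: It can with thiones such as 2-thioxanthine, which form reactive disulfides in DMSO stocks. Equimolar thiol only modestly slows their attack. Such preparations call for LC-MS of the stock, zinc release rates and an excess-TCEP control.

Question 2. Does her inhibitor need that investigation?

Answer: It does not. It is a sulfur-free DNA duplex in buffer, so it cannot form a disulfide. It mimics the abasic intermediate and occupies the DNA-binding site without being cleaved. DTT would not be expected to affect this, and relief by substrate has its ordinary meaning.

Question 3. How should she analyse her rates?

Answer: She should fit them all together by nonlinear regression to the competitive model, v = Vmax[S]/(Km(1 + [I]/Ki) + [S]). Apparent Km should rise with inhibitor while Vmax stays constant. After inspecting the residuals and checking that a mixed model fits no better, she can report competitive inhibition and give Ki with its confidence interval.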